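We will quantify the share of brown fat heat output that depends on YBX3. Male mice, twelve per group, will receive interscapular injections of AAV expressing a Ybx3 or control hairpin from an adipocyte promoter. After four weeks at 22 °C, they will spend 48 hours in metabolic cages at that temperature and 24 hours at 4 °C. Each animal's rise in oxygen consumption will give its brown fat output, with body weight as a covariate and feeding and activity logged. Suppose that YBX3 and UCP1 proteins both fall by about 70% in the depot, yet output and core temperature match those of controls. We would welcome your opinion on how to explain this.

I start with what the cages measure, which is the oxygen consumed by the whole mouse. At 4 °C, an animal that holds its core temperature must produce as much heat as it loses, and that loss depends mainly on its size, insulation and the surrounding temperature. So I would expect similar mice to show similar rises, whichever tissue supplies the heat.

Could something else cover a brown fat deficit? Shivering is recruited within minutes and is already substantial in mice moved from 22 °C to 4 °C. Activity logging will not capture it, and the uninjected brown fat depots can contribute too. These sources would only need to replace part of one depot's output, which seems well within their capacity. Even mice lacking UCP1 altogether can survive at 4 °C by shivering if gradually acclimated. Four weeks at 22 °C, itself a mild cold stress, also gives time to adapt.

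I also wonder whether the remaining 30% of UCP1 is enough. That is plausible, because protein abundance sets capacity, and stronger sympathetic drive could work the remainder harder. But preserved brown fat output and fully compensated failure would give the same cage readings.

My likeliest explanation is therefore that the knockdown reduced the depot's thermogenic capacity, while shivering and other depots made up any shortfall. I would report that YBX3 supports UCP1 expression and that whole-body cold defence was preserved. This design cannot give the share of brown fat heat that depends on YBX3, and the result does not show that share to be zero. To get closer, I would measure the oxygen consumption response to CL316,243 or noradrenaline at about 30 °C, alongside interscapular and core temperatures, and assay UCP1-dependent respiration in the depot, scaled to its total size. Electromyography during cooling would test for extra shivering directly.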